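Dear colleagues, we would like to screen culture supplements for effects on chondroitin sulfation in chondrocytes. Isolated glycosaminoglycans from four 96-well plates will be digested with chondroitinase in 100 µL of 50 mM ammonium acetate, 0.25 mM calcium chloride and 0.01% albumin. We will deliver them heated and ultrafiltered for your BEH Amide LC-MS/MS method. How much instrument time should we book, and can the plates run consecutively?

Thank you for including the buffer recipe. Any booking estimate assumes that the last injection separates as well as the first, and your cleanup removes only the large molecules. Small additives travel onward long after their job is done, and even a dilute one can matter to a surface that meets it hundreds of times.

Your albumin and enzyme will stay behind, but the calcium will reach our column. Digests like these have been reported to degrade BEH Amide separation quickly. Calcium's responsibility is presumed, and with only one laboratory's account we can't say how many injections you would get. If the sulfated isomers began to overlap, supplements on the later plates could become false hits.

Please add 5.3 µL of 50 mM EDTA to every well once digestion has finished, including standards and blanks. We ask for this 2.5 mM for the column's sake, regardless of heat inactivation. Then seal, heat at 95 °C for 10 minutes, and spin at about 3,400 × g for 5 minutes. Use 30 kDa regenerated cellulose filter plates, because polyethersulfone and polypropylene can fill the spectrum with PEG-like peaks.

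At eight minutes per injection, book three consecutive days, which allows for controls. Send some pooled digest too, so that we can condition the column and confirm resolution in your matrix before starting each plate.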